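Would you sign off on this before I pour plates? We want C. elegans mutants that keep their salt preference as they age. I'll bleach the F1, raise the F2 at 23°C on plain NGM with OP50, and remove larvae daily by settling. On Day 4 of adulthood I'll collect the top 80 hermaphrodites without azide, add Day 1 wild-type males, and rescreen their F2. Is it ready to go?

Nearly. Everything rests on getting young from animals past their reproductive peak. When each candidate is irreplaceable and broods are small, every shortfall in fertility is a chance to lose the variant you were after. Your males make up for depleted self-sperm, but mutants among the 80 that leave few or no offspring may never reappear, and you would underestimate what the screen had caught.

Plain plates look like the safest way to protect those broods, but they can cost you progeny. Hermaphrodites briefly given FUdR on reaching adulthood, and then taken off it, can be more productive in Day 4 matings than untreated ones. We don't know why, and the evidence is modest.

So add 25 µM FUdR at 48 hours after bleaching, and wash the worms onto seeded, drug-free plates at 72 hours. Keep the selection at 144 hours and keep the males. Before the full run, try wild type with and without the pulse, mated and unmated, and let the viable brood sizes and the proportion of fertile animals tell you whether 80 will do.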